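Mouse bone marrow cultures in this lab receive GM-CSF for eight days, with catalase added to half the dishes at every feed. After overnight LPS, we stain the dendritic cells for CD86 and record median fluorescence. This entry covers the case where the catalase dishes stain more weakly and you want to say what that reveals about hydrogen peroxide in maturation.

1. Measure medium H₂O₂ with Amplex UltraRed and peroxidase to confirm scavenging.
2. Stain the same cultures with CellROX, because cells may increase their own oxidant production over days. Human monocyte-derived dendritic cells can brighten by over half while medium peroxide falls. That evidence is thin, so check the direction in mouse cells.
3. Grow both arms with vehicle or the mitochondrial antioxidant MitoQ, titrated to lower CellROX without harming viability. If MitoQ reverses the CD86 loss, excess intracellular oxidant is implicated. If it copies or deepens the loss, suspect oxidant depletion.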